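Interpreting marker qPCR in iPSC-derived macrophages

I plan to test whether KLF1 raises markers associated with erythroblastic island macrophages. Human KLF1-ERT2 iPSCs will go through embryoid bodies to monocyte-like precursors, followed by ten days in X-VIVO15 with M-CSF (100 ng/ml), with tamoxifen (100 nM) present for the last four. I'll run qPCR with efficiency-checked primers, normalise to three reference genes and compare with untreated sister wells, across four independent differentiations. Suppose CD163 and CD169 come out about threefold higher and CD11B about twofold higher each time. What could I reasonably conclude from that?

Treated and untreated sister wells differ in both KLF1-ERT2 activation and exposure to tamoxifen, so the first consideration is whether the drug could raise these markers by itself. Macrophages can express oestrogen receptors, and tamoxifen can also affect their lipid handling and stress responses. However, the receptor-independent effects generally require micromolar concentrations, roughly ten to a hundred times the dose here. Some oestrogen receptor binding is possible at 100 nM, but serum-free medium offers little oestrogen signalling to block. Weak partial agonism would have to raise all three transcripts two- to threefold to explain the result. That is not excluded, but it is less likely than an effect of the transcription factor engineered to respond to the drug.

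A second possibility is that the increases reflect broader maturation, since CD163, CD169 and CD11B are found on many macrophages outside erythroblastic islands. Sister wells share their age, starting population and M-CSF exposure, so a chance difference in maturity is unlikely to recur in four differentiations. KLF1 could itself promote maturation or expand a marker-rich subset, but either would be a route to the increase and would leave the observation intact.

The reasonable conclusion is that inducing KLF1-ERT2 reproducibly raises these island-associated transcripts, about threefold for CD163 and CD169 and twofold for CD11B, most probably through KLF1 activity. Parental cells given the same tamoxifen treatment would make that attribution firmer and would be expected to change little. The data do not establish direct promoter binding, increased surface protein or island function. Flow cytometry for the three markers, followed by erythroblast co-culture, would show whether the transcriptional shift produces a more island-like macrophage.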